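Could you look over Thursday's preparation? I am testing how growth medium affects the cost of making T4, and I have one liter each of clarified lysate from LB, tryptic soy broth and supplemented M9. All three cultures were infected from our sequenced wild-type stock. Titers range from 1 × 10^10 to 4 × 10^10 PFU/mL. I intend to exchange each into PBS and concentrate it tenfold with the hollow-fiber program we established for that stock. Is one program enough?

One program is enough. I would change the plan for a gp24 bypass strain that also lacked Hoc, because such particles can be inactivated in the cartridge. They would get a gravity size-exclusion column until a pilot showed adequate infectious recovery. All your batches contain wild-type phage, however, and changing the medium does not remove either protein.

On Thursday, exchange and concentrate each batch with your existing settings, cleaning the system between runs. Then multiply each final titer by its volume and use those totals in your cost comparison.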